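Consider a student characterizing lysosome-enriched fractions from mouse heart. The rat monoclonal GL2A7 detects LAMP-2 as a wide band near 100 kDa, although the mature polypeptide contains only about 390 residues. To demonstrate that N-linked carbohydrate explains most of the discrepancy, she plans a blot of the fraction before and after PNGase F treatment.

She should first select an antibody proven to detect deglycosylated mouse LAMP-2. Antibodies to the unglycosylated cytoplasmic tail are good candidates, subject to isoform specificity. A western displays only what its antibody binds, and with GL2A7 the expected outcome of digestion is an empty lane. This behavior is neither well documented nor consistent across laboratories, so she should test the clone alongside its replacement.

The predicted polypeptide mass is 390 × 0.11, or about 43 kDa, with residual O-glycans adding a little. Only an antibody that retains binding will reveal this product.

Two controls make the blot interpretable. One is a mock reaction, heated and incubated like the digest but lacking enzyme. The other is a second glycoprotein in the same digest, such as LIMP-2 detected with E2Z5F. When the mock looks normal and LIMP-2 is strong and shifted, a GL2A7 blank suggests epitope loss, and detection by the replacement confirms it. When the mock is also empty, handling or proteolysis is more likely. Disappearance alone demonstrates neither complete digestion nor the protein's size.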